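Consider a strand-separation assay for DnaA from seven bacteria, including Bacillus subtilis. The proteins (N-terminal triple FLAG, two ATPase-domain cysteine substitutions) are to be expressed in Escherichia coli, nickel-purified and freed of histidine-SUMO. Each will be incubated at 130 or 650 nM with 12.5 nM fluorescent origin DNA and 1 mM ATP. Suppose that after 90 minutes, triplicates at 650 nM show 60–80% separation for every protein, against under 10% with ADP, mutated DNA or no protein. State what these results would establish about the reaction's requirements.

Each protein carries a FLAG tag and two cysteine substitutions, which could affect binding or assembly. To mislead us here, however, they would have to create ATP-dependent, sequence-specific separation in seven different proteins. That is implausible: such changes are likelier to weaken activity, and the same proteins give only background separation in the ADP and mutant-DNA controls.

The results establish that, under these conditions, efficient separation requires DnaA, ATP rather than ADP, and the origin sequence disrupted by the mutation. At 650 nM, no additional protein needs to be supplied, and all seven homologues share these requirements. Whether ATP must be hydrolysed or merely bound is not tested.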